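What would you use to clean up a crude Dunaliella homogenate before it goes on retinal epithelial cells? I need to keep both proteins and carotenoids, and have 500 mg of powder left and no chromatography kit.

I would use a gentle spin followed by dialysis. This removes debris, salt and glycerol while retaining proteins and the carotenoids, which travel in lipid globules and membrane fragments.

Try 50 mg first, homogenised in 2.5 mL of cold PBS. Spin at about 500 g for 5 minutes and keep everything above the pellet, including any floating orange layer, which is rich in carotene. Dialyse in 3.5 kDa tubing against 500 mL of PBS at 4°C in the dark, with two buffer changes, the last overnight. A 3 kDa centrifugal concentrator is an alternative for small volumes, but tends to clog and hold pigment.

Avoid hard spins and 0.22 µm filtration, which can remove much of the carotenoid. Use sterile buffer, work aseptically, and incubate some extract in medium alone to check for contamination. Freeze single-use aliquots at −80°C.

Check recovery with a protein assay and the absorbance of an acetone extract at 450 nm. If pigment recovery is poor, extract the pellet with acetone, dry it, and add it back in DMSO, keeping the final DMSO near 0.1%.

Start at 1 to 100 µg protein per mL, with the last dialysis buffer as your control, and dose in dim light because chlorophyll derivatives can be phototoxic.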